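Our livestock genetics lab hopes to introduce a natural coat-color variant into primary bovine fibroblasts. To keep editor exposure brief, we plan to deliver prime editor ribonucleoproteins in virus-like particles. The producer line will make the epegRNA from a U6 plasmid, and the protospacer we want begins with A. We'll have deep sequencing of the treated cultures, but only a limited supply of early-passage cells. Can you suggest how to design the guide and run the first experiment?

I would make the unextended, 20-nucleotide spacer your lead design and test two alternatives beside it. The usual move with an initial A is to tack on a G for U6. In cultured cells given particles that recruit the guide through an MS2 hairpin, a mismatched G in that position makes editing roughly three to five times lower at some targets. That estimate rests on very few sites. It isn't established for primary cells or other ways of loading the guide, so run the comparison in your own fibroblasts.

1. For the lead guide, read off the 20 bovine bases directly upstream of the PAM. Leave the A at the front.
2. For the second, exchange that A for G and leave bases 2–20 alone. What little evidence exists suggests editing similar to the native spacer's.
3. For the third, put G ahead of all 20 bases, so that you can see what the conventional design delivers.
4. Examine each complete construct. Make sure the design program, overhang and backbone have contributed no further G, or you won't be comparing what you intended.
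5. Produce the three lots at the same time, with identical handling and concentration.
6. Apply a range of doses to replicate wells, using equal volumes of each lot, and isolate DNA 72 hours later.
7. Work out what fraction of aligned reads contain the variant without indels. Base your choice on doses short of saturation.

If none edits well, set up three groups of wells. Transfect one with guide plasmid and one with editor plasmid, leave the third untransfected, and add particles to all after 24 hours. A rescue seen only with guide plasmid tells you that guide supply is the constraint. It leaves open whether loading, delivery or lifetime is responsible.

Commit your remaining cells to whichever 20-nucleotide guide performs better, switching to the extended guide only if its margin is larger than the spread among replicate wells.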